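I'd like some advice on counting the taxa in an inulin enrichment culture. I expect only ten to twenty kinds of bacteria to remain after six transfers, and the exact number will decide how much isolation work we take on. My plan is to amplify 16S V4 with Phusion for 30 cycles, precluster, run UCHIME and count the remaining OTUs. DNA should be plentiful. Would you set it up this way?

Your count could be inflated by chimeras, of which UCHIME can miss a tenth to half. Phusion's accuracy is no protection, since in simple V4 mocks at 30 cycles it can make around eight times as many as the more error-prone AccuPrime. To see whether that holds in your hands, amplify a known mock with Phusion, AccuPrime and KAPA HiFi at 30 and 25 cycles, checking reads against every possible hybrid of its sequences. Take the least chimeric enzyme with adequate yield and accuracy, cut cycles as far as yield permits, and treat all cultures identically.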